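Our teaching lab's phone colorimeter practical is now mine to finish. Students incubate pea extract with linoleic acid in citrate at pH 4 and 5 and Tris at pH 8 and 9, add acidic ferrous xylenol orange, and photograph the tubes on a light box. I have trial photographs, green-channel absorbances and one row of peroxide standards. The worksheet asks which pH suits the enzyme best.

I can't let them use one row for everything. Buffer and pH alter the color produced per unit of peroxide, sometimes about twofold, despite all that acid. A camera inherits this chemistry, so the darkest tube needn't contain the most product.

I'll set out four rows of standards with blanks, one in each actual reaction buffer, photographed alongside the samples. Students will fit each row's linear range and calculate (sample absorbance − no-enzyme absorbance) / that row's slope before comparing rates. The effect's size isn't well established, but our rows will reveal it.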